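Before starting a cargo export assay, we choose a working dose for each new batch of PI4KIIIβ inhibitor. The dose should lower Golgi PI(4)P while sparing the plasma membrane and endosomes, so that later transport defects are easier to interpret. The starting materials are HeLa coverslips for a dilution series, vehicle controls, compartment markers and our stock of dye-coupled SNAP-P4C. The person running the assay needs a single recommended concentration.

1. Process every dose by the recipe below, because it lets P4C report all three membranes in each cell. Copying the digitonin/saponin division from antibody work would entangle drug selectivity with preparation differences.
2. Stop lipid turnover with prewarmed (37°C) 4% paraformaldehyde and 0.2% glutaraldehyde for 20 minutes at room temperature. Quench equally long in 50 mM ammonium chloride.
3. Incubate on ice for 45–60 minutes in 0.5% saponin, 5% BSA and 500 nM probe. The Golgi stains under these conditions without digitonin.
4. Give three cold washes, then retain bound probe with 2% paraformaldehyde, allowing 10 minutes cold and 10 at room temperature.
5. Measure marker-defined means above background and calculate each cell's Golgi-to-plasma-membrane ratio. Compare it with vehicle, since detection efficiencies may differ between compartments.
6. Recommend the lowest dose that clearly reduces both Golgi signal and this ratio while leaving the other pools near control levels.
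7. Confirm that GSK-A1 dims the surface and PI-273 dims endosomes (100 nM, 30 minutes). The method's support is largely qualitative, and an unresponsive readout would mimic selectivity.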